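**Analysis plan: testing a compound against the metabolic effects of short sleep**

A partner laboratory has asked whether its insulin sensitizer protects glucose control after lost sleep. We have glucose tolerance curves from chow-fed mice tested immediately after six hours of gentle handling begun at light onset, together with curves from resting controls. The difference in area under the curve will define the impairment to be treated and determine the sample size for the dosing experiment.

That difference could reflect recent meals or an energy deficit, giving us the wrong treatment target. Intake may stay level or more than double depending on the laboratory, so we will first measure ours, alongside weight relative to the same hour on two preceding days.

If handled mice eat more, both groups will be retested without food. Extra eating does not exclude a deficit. If they lose weight, which can reach about 5%, we will add fasted controls free to sleep, because pair-feeding misses the cost of waking. Sample size will follow from the controlled comparison.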